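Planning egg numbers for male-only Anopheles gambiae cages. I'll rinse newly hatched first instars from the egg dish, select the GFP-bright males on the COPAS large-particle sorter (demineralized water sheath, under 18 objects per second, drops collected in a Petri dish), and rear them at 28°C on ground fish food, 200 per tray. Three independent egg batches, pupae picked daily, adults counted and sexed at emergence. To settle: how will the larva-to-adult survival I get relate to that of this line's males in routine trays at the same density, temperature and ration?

The only thing these males experience that routine males don't is one pass through the sorter, so the question is whether pressure, shear or the laser could injure enough of them to change the egg numbers. That would take either a tight squeeze or a substantial dose of energy. The COPAS is built for intact small animals, with a channel wider than a first instar and pressures of a few psi, well below those of a conventional cell sorter. Larvae travel lengthwise with the flow and cross the beam in roughly a millisecond or less, too briefly for meaningful heating at these powers. The air jet diverts the unwanted stream, while selected larvae fall into the dish in drops of water. A short stay in demineralized water is ordinary for this species. None of this gives a reason to budget for extra deaths.

After sorting, survival depends mainly on food, crowding, temperature and water quality over the following week or so, and these match the routine trays. Having 200 males instead of a mixture of sexes changes the demand for food only slightly. The transgene is present on both sides of the comparison, so any cost it carries is already in the routine figure.

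For egg numbers, I can therefore divide the adult males needed by the hatch rate, the male fraction of about one half, the fraction of males recovered by the gate, and the usual survival. With illustrative values of 80% hatch, 90% recovery and 80% survival, that is roughly 3.5 eggs per adult male, or about 560 eggs for a tray yielding 160 adults.

Larva-to-adult survival should be essentially the same as for this line's males in routine trays, within the usual variation between batches.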